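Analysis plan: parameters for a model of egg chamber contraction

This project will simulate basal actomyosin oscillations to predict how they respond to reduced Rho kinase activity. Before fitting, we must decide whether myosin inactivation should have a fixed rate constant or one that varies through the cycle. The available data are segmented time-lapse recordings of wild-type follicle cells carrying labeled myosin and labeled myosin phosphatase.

Basal phosphatase moves toward the myosin-rich patch during pulses while its overall amount stays nearly steady. Broad masks average this away and would falsely favor a fixed rate constant.

We will therefore sample a small, cell-anchored window on the medial peak of time-averaged myosin, alongside the full cell. Lacking an established window size, we will choose the smallest with a stable lag. After bleaching correction and normalization, we will cross-correlate the channels at both scales. If only the window shows phosphatase cycling, the model will conserve total phosphatase but let its local concentration follow myosin with the measured lag.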